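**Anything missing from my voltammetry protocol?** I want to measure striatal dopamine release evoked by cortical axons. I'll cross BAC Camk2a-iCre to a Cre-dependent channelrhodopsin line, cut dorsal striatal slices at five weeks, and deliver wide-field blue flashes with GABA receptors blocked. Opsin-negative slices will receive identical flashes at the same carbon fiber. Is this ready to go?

**Best answer:** Most people would ask about light artifacts at the electrode, but your opsin-negative slices cover those. The weaker point is that you illuminate everything and let the driver decide what responds. A Cre-activated transgene stays on even after fleeting Cre expression, and a few unintended cells can hide in brightly labeled tissue while having large effects.

Cholinergic interneurons are under 2% of striatal neurons, yet firing them together triggers dopamine release through nicotinic receptors. If they carry the opsin, light can bypass the cortical axons, and you'll overstate cortical control.

You should assume that they do, because this line extends beyond projection neurons to roughly 80% of those interneurons. That's enough to cut positive nuclei by 80–90% when it deletes a gene peculiar to them, with no evident cell loss. Efficiency varies by locus, so stain your own cross for choline acetyltransferase and count the opsin-positive fraction. Patch some of these cells with glutamate receptors blocked, where a direct photocurrent should persist. Even if they don't respond, thalamic axons may carry the opsin and evoke release too, so switch to an opsin virus injected into the cortex of Cre-negative mice, using a Cre-independent construct, and confirm that striatal cell bodies are unlabeled before recording.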